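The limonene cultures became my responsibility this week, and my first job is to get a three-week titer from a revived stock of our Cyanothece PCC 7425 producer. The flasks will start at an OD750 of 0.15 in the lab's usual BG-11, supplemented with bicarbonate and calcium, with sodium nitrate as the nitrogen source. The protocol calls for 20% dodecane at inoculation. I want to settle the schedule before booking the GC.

A thin inoculum under dodecane makes me check what the cells are being fed. With urea as its only nitrogen source, this strain can be held back by an immediate overlay, enough to lose more limonene than the early trapping preserves. In that setting I would give it about 72 hours before adding solvent. An unfamiliar medium would also call for a fresh tolerance check.

These flasks contain our usual nitrate medium, where 20% dodecane barely affects this strain's growth. There is no demonstrated benefit to waiting, and any limonene made in the meantime could evaporate. I'll add the overlay at inoculation as written and leave it on.

At each sampling I'll record the OD750, the volume of solvent removed and its limonene concentration. At the end, I'll multiply the final concentration by the remaining overlay volume, add the limonene taken out in samples and divide the sum by the culture volume. I can inoculate tomorrow and book the final GC session for three weeks later.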